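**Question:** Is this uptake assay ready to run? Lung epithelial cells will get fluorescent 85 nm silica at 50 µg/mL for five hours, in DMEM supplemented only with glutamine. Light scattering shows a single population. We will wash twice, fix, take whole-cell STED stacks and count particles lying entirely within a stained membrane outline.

**Best answer:** Most people would worry about scoring surface particles as internal, which your outline rule addresses. Less secure is the assumption of one unit per detected event, because units that arrive together get counted once. At hyperexcitable fly synapses, supposedly single packets of transmitter are probably several, so using them as a yardstick underestimates release. Your spots could likewise conceal many particles and understate uptake.

Change the medium first. Serum-free silica can look excellent by light scattering, or even analytical centrifugation, and still gather into micrometre-sized masses on cells. These overload STED detectors and cannot be segmented. Add 10% fetal bovine serum before diluting in the stock, use the suspension fresh, and inspect one exposed coverslip. Run the full assay once you see separate spots without large surface deposits, reducing the dose if necessary.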